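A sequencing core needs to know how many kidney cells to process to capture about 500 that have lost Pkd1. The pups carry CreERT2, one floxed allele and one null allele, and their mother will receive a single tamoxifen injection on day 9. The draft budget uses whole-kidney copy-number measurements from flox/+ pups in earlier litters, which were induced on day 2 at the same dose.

Budget for 1% deletion or less, and measure Pkd1 after day 9 induction before booking. Each deletion creates one null cell, so a deleted fraction f requires about 500/f cells, assuming equal recovery. That means at least 50,000, whereas an early value near a quarter suggests only 2,000. Measured deletion through milk can decline much faster than pups grow, although late values are uncertain. Establish f in flox/+ littermates with a calibrated recombined-junction assay at both ages, because copy ratios cannot resolve 1% and may count excised circles as intact.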